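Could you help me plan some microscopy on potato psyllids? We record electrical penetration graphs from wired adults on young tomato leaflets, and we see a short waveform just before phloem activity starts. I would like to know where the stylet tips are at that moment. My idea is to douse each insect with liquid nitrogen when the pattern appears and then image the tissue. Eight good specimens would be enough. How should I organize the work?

Have each psyllid hang under its leaflet, and pour onto the top. Dousing the insect itself is likely to wash it off, taking along the stylets you hope to see.

That advice comes from unquantified experience with small aphids on thin melon leaves, so begin with a pilot. Try both pouring directions and compare stylet retention and tissue preservation, especially at thick veins, which may freeze through too slowly.

Build a holder that turns the attached leaflet and wire contact together. Let the psyllid settle on the underside, rotate it downward, and check the signal. Keep recording as you pour, and follow immediately with powdered dry ice. Transfer the leaflet to 95% ethanol for at least two days at −78.5 °C and at least one at −20 °C, then warm it gradually. Look for stylets even where the body has gone, and dissect from above before staining.

Even shielded aphids leave stylets behind only once in two or three tries. Provisionally book at least 16 to 24 freezes, add some for dissection damage, and revise after your pilot.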